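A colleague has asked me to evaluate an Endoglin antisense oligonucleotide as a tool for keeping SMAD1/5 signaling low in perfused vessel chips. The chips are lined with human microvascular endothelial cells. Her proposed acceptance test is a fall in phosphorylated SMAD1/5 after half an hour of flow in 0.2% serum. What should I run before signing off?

Passing that test wouldn't show lasting suppression. Endoglin siRNA passes it in umbilical vein cells, yet with 20% serum it gives no discernible early reduction and leaves phosphorylation much higher after a day's shear. Whether that carries over to antisense in these chips remains to be seen. I'll perfuse antisense-treated and control-oligo chips with 20% fetal calf serum medium, including 50 µg/mL endothelial cell growth supplement, confirm depletion, and measure at 0.5 and 24 hours. She gets my approval only if the signal is down at both.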